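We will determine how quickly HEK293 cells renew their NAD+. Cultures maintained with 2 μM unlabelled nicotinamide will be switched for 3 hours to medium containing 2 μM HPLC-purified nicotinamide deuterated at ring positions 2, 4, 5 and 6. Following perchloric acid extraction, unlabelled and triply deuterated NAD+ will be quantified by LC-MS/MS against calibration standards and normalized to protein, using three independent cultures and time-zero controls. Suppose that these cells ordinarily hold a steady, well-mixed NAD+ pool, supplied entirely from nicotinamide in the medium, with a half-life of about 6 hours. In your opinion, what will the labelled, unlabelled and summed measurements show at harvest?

Three hours is half of one half-life, so the fraction of original NAD+ remaining is 2 to the power of −0.5, or 0.71. Since the nicotinamide concentration is unchanged, synthesis should continue to replace what is lost.

Deuterium could slow the enzymes involved, but salvage and NAD+ cleavage break no carbon–deuterium bonds. Their secondary isotope effects should be roughly a few percent, enough to move the labelled fraction by only about one percentage point.

Hydride transfer does involve position 4, and repeated redox cycling replaces that deuterium with hydrogen. This could cause undercounting if much NAD+ remained quadruply deuterated. However, redox cycling is far faster than a six-hour renewal, even with a severalfold isotope effect. Nearly all new NAD+ should therefore carry three deuteriums, making the chosen analyte appropriate.

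At harvest, triply deuterated NAD+ should have risen from essentially zero to about 29% of the starting pool, while unlabelled NAD+ should have fallen to about 71%. Their sum per milligram of protein should remain approximately equal to the time-zero value, consistent with turnover of about 0.12 per hour.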